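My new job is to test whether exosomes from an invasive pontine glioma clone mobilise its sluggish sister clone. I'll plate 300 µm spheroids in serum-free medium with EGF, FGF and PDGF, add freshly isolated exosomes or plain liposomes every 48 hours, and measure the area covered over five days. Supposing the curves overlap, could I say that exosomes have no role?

The obvious objection is decay in storage, but every dose will be fresh. What bothers me more is that my control isn't free of the thing being tested. When a system provides its own stimulus, extra may achieve nothing, however much the stimulus matters. A nitric oxide donor barely shifts a snail neuron's voltage inside a ganglion, which makes the gas itself, yet works once that production is blocked.

My recipients secrete exosomes and sit in three growth factors, so they may have no response left to give. Overlapping curves could be a false negative, and I couldn't rule out a role.

I need to lower their secretion and try restoring migration, in the very first run. I'll titrate GW4869 around 10–20 µM for reduced vesicle release with five days' viability, then cross inhibitor or matched DMSO with liposomes or exosomes (10 µg/mL protein). My deciding comparison will be exosomes against liposomes in the inhibited spheroids.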